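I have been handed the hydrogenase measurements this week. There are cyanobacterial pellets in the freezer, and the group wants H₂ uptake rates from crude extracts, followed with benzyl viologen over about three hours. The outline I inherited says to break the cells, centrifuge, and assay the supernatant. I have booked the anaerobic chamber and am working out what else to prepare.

I cannot rely on the chamber alone, because raw supernatant may quit after half an hour. I need a desalting column equilibrated with anoxic buffer. After passing the extract through, I will measure protein, dilute to 0.5 mg/mL, and include fresh reduced glutathione at 2.5 mM. Desalting lifts the rate, but activity still tends to fade without thiol. With both, I might get twice the peak rate and hours of turnover. That is not guaranteed for our material, so I will run untreated, column-only, and column-plus-glutathione aliquots together.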